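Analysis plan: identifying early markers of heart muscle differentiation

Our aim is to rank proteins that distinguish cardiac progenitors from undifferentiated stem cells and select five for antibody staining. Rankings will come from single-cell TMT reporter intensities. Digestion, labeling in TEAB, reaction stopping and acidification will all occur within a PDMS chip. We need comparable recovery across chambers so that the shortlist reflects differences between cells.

We will quench with Tris, because standard hydroxylamine followed by formic acid can darken PDMS and form bubbles that displace sample, potentially distorting the ranking. Each reaction will receive one third of its volume of 200 mM Tris, pH 8, and be shaken for one hour. We will then double the volume with 10% formic acid, keeping TEAB as the buffer. Evidence for the incompatibility is qualitative, and peptide losses are unmeasured. Before collecting data for ranking, we will verify that acidified blanks remain clear and that peptide added after quenching stays unlabeled.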